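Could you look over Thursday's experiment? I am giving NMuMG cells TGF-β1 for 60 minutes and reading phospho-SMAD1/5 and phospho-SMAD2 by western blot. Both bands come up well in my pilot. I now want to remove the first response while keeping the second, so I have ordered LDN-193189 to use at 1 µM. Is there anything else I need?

You also need SB-431542. LDN-193189 at that concentration abolishes BMP-induced SMAD1/5 phosphorylation but leaves part of the TGF-β response, possibly because inhibited ACVR1 still presents SMAD1/5 to TGFBR1. On Thursday, test your 1 µM LDN-193189 alone and with 0.125 or 0.25 µM SB-431542, alongside unstimulated and TGF-β-only wells. Keep the lowest dose that takes phospho-SMAD1/5 down to the unstimulated level while phospho-SMAD2 remains close to full strength. Do not use the standard 10 µM SB-431542 for this condition, since you would lose SMAD2 signaling too.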